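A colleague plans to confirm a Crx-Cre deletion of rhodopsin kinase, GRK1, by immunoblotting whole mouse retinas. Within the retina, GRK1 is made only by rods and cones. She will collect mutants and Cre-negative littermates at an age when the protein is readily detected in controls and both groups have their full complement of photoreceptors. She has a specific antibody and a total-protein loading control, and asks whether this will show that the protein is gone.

**Review**

The blot is adequate. Whole-retina lysates mislead when other retinal cells contain the target. For example, when BAC-Crx-Cre removes HSP90β in mice lacking HSP90α, the inner retina retains HSP90β, and a blot misses its disappearance from photoreceptors. Such a target calls for stained sections.

Widely needed functions also make the driver matter. In that double knockout, the 12-kb Crx-Cre, which also recombines in pigment epithelium, produces whorled retinas and small mice. The 219-kb BAC line leaves growth and early layering intact, although most outer segments fail to form, and it is the default for deletions of that kind.

Here, all the retinal GRK1 comes from photoreceptors, so no inner retinal pool can cover up its loss. Because she will collect before any cells are lost, a missing band cannot be explained by missing photoreceptors either. The signal therefore reports the protein in the very cells she cares about. She should load equal amounts of mutant and control lysate side by side and run the blot as planned.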